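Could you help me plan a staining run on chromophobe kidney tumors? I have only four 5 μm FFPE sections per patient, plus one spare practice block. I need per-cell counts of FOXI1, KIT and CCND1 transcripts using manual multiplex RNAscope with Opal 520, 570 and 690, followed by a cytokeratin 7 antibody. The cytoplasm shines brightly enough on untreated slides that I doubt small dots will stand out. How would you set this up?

Each dot forms when probes bind a transcript, amplifiers build a tree on those probes, and HRP deposits dye around the tree. Your tissue needs an alkaline peroxide photobleach, and its place in that sequence matters most. Put it after the trees are built and before any HRP reagent or dye is added.

Bleaching during pretreatment seems safer, but it impairs staining, probably because alkali attacks the RNA before the probes bind. You would risk low counts and falsely negative cells. Bleaching finished slides puts the Opals at risk. Completed trees hold up well enough to give countable dots.

1. Pretreat normally, keeping the kit's peroxide block, target retrieval and protease.
2. Hybridize your probes and apply AMP1, AMP2 and AMP3 with their usual washes.
3. Give the slides a brief PBS rinse.
4. Make up fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Submerge the slides flat in a clear dish and set it on a white lightbox for 30 minutes.
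5. Wash thoroughly with sterile deionized water, followed by wash buffer, because residual bleach could inhibit HRP.
6. Take each channel through its HRP reagent, Opal and HRP blocker before starting the next.
7. Stain for cytokeratin 7, counterstain and mount.

Start with the practice block. The evidence for this order is qualitative and comes from automated staining, and some signal may still be lost. The manual kit amplifies in the same way, so it should transfer, but check it. Probe adjacent sections for PPIB or POLR2A and for dapB, each with and without bleaching, and keep the imaging settings fixed. You want lower background, steady positive counts per cell and almost nothing with dapB. If counts slip, cut the bleaching time while leaving the step where it is. If the unbleached dots prove easy to count, skip the bleach.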